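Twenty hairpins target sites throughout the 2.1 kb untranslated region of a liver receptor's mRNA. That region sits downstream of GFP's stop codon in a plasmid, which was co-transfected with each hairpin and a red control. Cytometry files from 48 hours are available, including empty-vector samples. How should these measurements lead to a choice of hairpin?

Define each colour's index as percent positive times geometric mean fluorescence. Green, G, is proportional to delivery, baseline reporter brightness and the fraction of output escaping silencing, f. Red, R, tracks delivery. Dividing by the same reporter's empty-vector values gives f = (G/G₀)/(R/R₀), so percentage knockdown is 100 × (1 − f).

Delivery and brightness have cancelled, but anything affecting the response to a hairpin remains inside f. That includes construct geometry: kilobase-scale inserts can raise f, and it tends to rise with distance from GFP. Folding or translation continuing after distant cleavage might explain this. Since these twenty sites lie at different distances, a common reporter can penalise them unequally.

The trend is too scattered to subtract, so the construct must change. Build separate sense-orientation reporters with about 400–650 bp of native sequence immediately following the stop codon. Remeasure f for each hairpin on its own fragment, with fragment-specific empty-vector and non-targeting controls.

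This length is not a proven optimum. Overlap fragments to share sites, treat differences smaller than their disagreement as ties, and validate your choices on the receptor's own transcript.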